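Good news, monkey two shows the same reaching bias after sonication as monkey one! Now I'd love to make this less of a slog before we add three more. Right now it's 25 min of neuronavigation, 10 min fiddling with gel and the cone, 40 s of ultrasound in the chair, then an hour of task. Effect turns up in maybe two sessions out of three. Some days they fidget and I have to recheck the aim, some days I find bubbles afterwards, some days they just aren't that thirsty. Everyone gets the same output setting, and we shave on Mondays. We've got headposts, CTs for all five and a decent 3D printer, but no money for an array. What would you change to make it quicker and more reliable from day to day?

I'd print a transducer holder for each monkey that locks onto the headpost, with the position and angle built in from the CT. That should replace 25 minutes of navigation with a couple of minutes of mounting, and the aim will survive fidgeting. Make it stiff, seat it on metal dowel pins, and use a keyed insert for each target, including a control site. Verify it with neuronavigation for the first few sessions, then monthly. If the CTs predate the headposts, register the posts with your navigation pointer first.

Build the cone into the holder, shaped to the scalp and clear of the beam, with a thin membrane and fill and bleed ports for degassed water. Clip before every session, since a few days of stubble traps air, and check your records for whether the failures cluster late in the week. Wet the scalp, apply warm gel that you've centrifuged in syringes, and seat the cone from one edge. If you can record the transducer's echo, compare it with a known good trace to catch bubbles before sonicating. I'd aim for ten minutes of setup altogether.

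The same output probably gives different pressures through different skulls. Simulate each CT in k-Wave or BabelBrain, take the estimated target pressure in your two responders as the goal, and set individual outputs to match within your mechanical and thermal limits. Coupling is the better bet for daily variation, but this matters for the three newcomers.

For thirst, fix the session time and keep the previous day's fluids consistent within your approved protocol. Run a five to ten minute baseline with a preset engagement criterion, so you can postpone before sonicating and measure the bias against that day's starting point. Also plot the effect over time in your existing data. If it's mostly in the first half hour, shorten the task.

Try the new setup on the first two monkeys, with interleaved shams, before printing the rest.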